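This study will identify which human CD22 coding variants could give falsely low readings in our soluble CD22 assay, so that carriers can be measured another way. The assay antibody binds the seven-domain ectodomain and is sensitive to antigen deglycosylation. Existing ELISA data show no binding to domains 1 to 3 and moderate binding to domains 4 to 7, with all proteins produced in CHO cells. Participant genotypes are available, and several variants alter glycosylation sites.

Most analysts would begin by keeping only variants in domains 4 to 7. We will retain them all, because a nonbinding fragment can contain a domain that binds strongly alone, even from the same cells. The frequency of this behavior is unknown, so we will test for it.

1. We will assay every individual domain alongside both fragments and the ectodomain, with domain-specific control antibodies.

2. Within reactive domains, we will disrupt each N-linked site separately, including sites bearing complex glycans. The endpoint will be mutant titration area divided by wild-type area, with reproducible decreases defining candidates.

3. Because isolated domains can bind through glycans that are dispensable in the complete antigen, we will test single and combined candidate knockouts, plus a regional deletion, in the ectodomain.

4. We will prioritize variants at or near confirmed sites and flag carriers when the actual variant lowers the ectodomain's assay signal at matched protein concentration.

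Effects seen only in fragments will be reported as unconfirmed and will not determine how any participant is measured.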